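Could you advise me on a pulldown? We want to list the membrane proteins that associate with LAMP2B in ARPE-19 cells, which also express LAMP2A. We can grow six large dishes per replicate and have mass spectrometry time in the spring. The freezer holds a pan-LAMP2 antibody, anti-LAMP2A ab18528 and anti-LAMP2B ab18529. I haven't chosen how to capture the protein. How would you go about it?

Start from the fact that your bait has a sibling that is identical over most of its length. When a capture reagent has only a small, related region to tell two proteins apart, it may collect both, and their partners then arrive as a single list. Replicates agree and the negative control stays clean, because the extra proteins really are attached to something you caught.

LAMP2 isoforms differ only in their membrane segments and short tails. Your pan antibody pools them by design, but the tail antibody could also put LAMP2A's partners under LAMP2B's name. Peptides from the shared luminal domain wouldn't warn you.

Specifically, ab18529 can recover substantial LAMP2A, probably by recognising it directly, and LAMP2A associates with CD63 and Alix. That evidence is qualitative, so test your own lot. Lyse in 0.5% NP-40, divide equally among the three antibodies and matched IgG, and wash in 0.15%. Blot every eluate with both isoform antibodies.

If LAMP2A shows in the ab18529 eluate, do the screen in cells with exon 9A knocked out, after checking that they retain LAMP2B. Assign a protein to LAMP2B only if it still comes down there and disappears when LAMP2B is absent.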